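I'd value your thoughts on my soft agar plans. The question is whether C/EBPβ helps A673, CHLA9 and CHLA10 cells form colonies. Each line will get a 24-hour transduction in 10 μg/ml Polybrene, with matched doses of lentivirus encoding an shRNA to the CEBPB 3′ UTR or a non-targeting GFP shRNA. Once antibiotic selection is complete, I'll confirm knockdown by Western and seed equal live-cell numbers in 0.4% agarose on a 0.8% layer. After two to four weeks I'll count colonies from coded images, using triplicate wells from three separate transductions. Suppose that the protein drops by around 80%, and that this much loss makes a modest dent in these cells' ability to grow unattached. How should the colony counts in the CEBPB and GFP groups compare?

You have a single hairpin, and the GFP control won't share its off-target effects. Could those change the comparison? To erase the dent you describe, they would have to favour colony growth by a similar amount, and nothing suggests that. Incidental toxicity would more likely deepen it. Virus dose, Polybrene, selection and live-cell input are all matched.

So I expect modestly fewer colonies with CEBPB knockdown in all three lines, perhaps smaller ones too, with plenty still growing. Individual wells may overlap, so compare the paired means from your three transductions. When you come to attribute the drop to C/EBPβ, your 3′ UTR target conveniently allows rescue with the coding sequence.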